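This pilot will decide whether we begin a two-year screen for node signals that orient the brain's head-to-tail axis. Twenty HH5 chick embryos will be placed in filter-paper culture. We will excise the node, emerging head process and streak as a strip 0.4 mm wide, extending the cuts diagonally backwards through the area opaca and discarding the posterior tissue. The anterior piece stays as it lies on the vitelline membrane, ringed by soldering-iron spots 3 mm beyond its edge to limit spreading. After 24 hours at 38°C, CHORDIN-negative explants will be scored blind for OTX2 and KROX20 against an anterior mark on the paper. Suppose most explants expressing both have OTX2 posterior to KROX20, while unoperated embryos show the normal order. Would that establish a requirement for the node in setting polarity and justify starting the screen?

Residual node tissue would be my first worry, but selecting CHORDIN-negative explants largely deals with it. Blind scoring limits wishful reading, and requiring both markers means I am not mistaking loss of a territory for reversal. The burns are 3 mm away, so direct heat damage to neural tissue seems unlikely.

But I am reading polarity against paper, which only works if the tissue keeps its bearings. An unoperated embryo is a continuous sheet under balanced tension. My explant has a slit down its midline and a free posterior edge, while its remaining outer margin can still crawl over the membrane. Leaving it where it lies secures only its starting orientation, and the burns allow 3 mm of travel, a long way compared with the distance between prospective forebrain and hindbrain. The two flaps beside the slit could be pulled outwards and forwards, carrying prospective hindbrain past the forebrain. That would put OTX2 behind KROX20 without any cell changing identity, and since every explant has the same cuts, it could happen in most of them.

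I don't know that this movement occurs, but anterior character is already emerging at HH5, and losing a signal would more readily blur or truncate the pattern than neatly invert it. I have also removed head process, streak and posterior tissue, so even true repatterning would not single out the node.

I am confident this outcome would not establish the requirement, and I would hold the screen. I will first repeat the operation with prospective forebrain and hindbrain labelled in different dyes, following them by time lapse through to staining. If the labels change places and keep their expected markers, the reversal is mechanical. If the cells instead change fate, I will require rescue by a grafted node before starting the screen.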